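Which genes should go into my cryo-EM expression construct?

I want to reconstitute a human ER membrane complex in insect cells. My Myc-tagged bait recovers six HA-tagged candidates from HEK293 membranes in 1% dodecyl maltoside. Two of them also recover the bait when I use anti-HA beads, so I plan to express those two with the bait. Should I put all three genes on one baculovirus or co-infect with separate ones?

Best answer: One multigene virus is usually more consistent, but settle the gene list first. You may be omitting four real subunits. Members of membrane complexes can co-precipitate in just one orientation, perhaps because a tag is buried or the assembly dissociates during capture.

1. Solubilize crude HEK293 membranes mildly and find conditions giving a sharp bait band on native PAGE. Run all six candidates alongside the bait and detect both tags. Give this result the most weight. If the complex disintegrates on these gels, this approach cannot decide membership.

2. Run tag-free cells for each antibody. Anti-HA alone can light up a large band, making every candidate seem to share one complex.

3. If any candidate is missing, dilute the detergent in steps from 1% to below 0.08%, following both bait and candidate. A subunit can be stripped away while the remainder still runs sharply. Do this before dropping a gene, and move the tag to the other terminus only if the band never appears.

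4. Repeat the IPs both ways with negative controls. Load about 1% of the input, 3–10% of the eluate for the captured protein, and the rest for its partner.

5. Clone every candidate that reproducibly co-migrates and specifically precipitates in either orientation. Treat co-migration by itself as provisional. A protein that still only precipitates after the dilution series is an associated factor.

6. For borderline cases, deplete a known subunit and look for the candidate's native band to vanish or its abundance to fall. Use denaturing blots as well as native ones, because total protein can stay level after it leaves the complex.

Labs have had mixed outcomes, including different detergent thresholds, so test the workflow on a subunit you trust. A tightly bound client could also pass, which is worth remembering when you build your model.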